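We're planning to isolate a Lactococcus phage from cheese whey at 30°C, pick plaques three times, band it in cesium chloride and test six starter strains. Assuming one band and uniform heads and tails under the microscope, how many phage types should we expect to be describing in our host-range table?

Your count would come from density and looks, and measures like these give a minimum, because different things can match. A histone with its tip clipped off can run with the intact protein on a gel, for example. Your band could similarly hold two phages, whose pooled hosts would make one seem more versatile than it is.

Expect at least one, but don't promise exactly one. Distinct cyanophages with the same appearance can stay paired through three pickings and banding, even in single plaques. Evidence is sparse and the reason unknown, so in dairy phages this remains a suspicion.

Head the table with the stock's name. Sequence its nuclease-treated particles, assemble de novo and count complete genomes. If you find several, test fresh single-plaque lysates with primers specific to each before assigning hosts to any one phage.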